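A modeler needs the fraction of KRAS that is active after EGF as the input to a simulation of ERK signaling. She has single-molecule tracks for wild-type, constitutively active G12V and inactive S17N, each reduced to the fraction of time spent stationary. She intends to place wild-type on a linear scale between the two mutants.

Begin with a molecule that is free, bound to its activator SOS1, or bound to an effector such as BRAF. If it spends a share pᵢ of its time in state i and is trapped for a fraction fᵢ of that time, its overall trapping is roughly T = Σ pᵢfᵢ. The shares sum to one, so:

T − f_free = p_SOS1(f_SOS1 − f_free) + p_BRAF(f_BRAF − f_free).

Her scale assumes that only the last term matters. After EGF, however, f_SOS1 is about twice f_BRAF, and S17N binds SOS1 tightly. Her intended zero can therefore lie above G12V, making the calibration run backward. One value of T also cannot determine two unknown occupancies.

She should take the active fraction from calibrated GTP pull-downs at matched times, and use starved wild-type as the trapping baseline. Tracking both partners then supplies the f values for testing her model against T.

Laboratories disagree on how general this behavior is, so she should check whether depleting SOS1 lowers S17N trapping in her cells.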